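In dairy cows fed a dry total mixed ration once each morning, fecal marker concentration can cycle daily, so grab samples taken 0–4 hours after feeding can underestimate daily average fiber and protein digestibility. The marker is uNDF240h, the neutral detergent fiber (NDF) left after 240 hours of in vitro fermentation. In this cycle, the marker and the calculated digestibility of NDF, potentially digestible NDF and crude protein are lowest 0–4 hours after feeding. Peaks fall between about 8 and 20 hours, depending on the measure.

With concentrations on a dry matter basis, digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)]. Whenever the fecal nutrient-to-marker ratio cycles, sampling at a fixed hour can be biased, and adding cows or days will not help.

Meals and rumination may cause the cycle by moving digesta unevenly, but it could instead follow circadian gut motility or the milking and resting routine. Do not assume that moving feed delivery moves the best sampling time with it.

To cover the cycle whatever its cause, sample every 2 hours for 72 hours and pool each cow's samples into 24-hour composites. These track the mean of their samples and save assays, though not collection labor. Their agreement with total fecal collection isn't established. For one daily sample, collect about 8 hours after morning feeding, which gives values resembling the daily composite.

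That timing rests on limited evidence from Holsteins in tie stalls, fed a hay-based ration at 0800. Silage or another feeding schedule might well shift it, and it may differ even in similar herds, so do not trust digestibility differences of a few percentage points from single-time samples.

If your conclusion hangs on a shortcut, check it in four to six cows. Stagger collections over three days to cover every 3-hour slot. Compare each cow's all-day composite with a separate pool from your intended sampling times. Keep the shortcut if digestibility differences are small and mixed in sign. Otherwise, use composites or test another hour.

For two daily samples, run that check, first trying the average of 12 and 24 hours after feeding. These times lie near the high and the low, but their average isn't established as matching the daily mean.

Total collections and evenly spread composites need no special hour. A convenient grab sample is adequate for routine starch screening on a similar ration. For fiber or protein digestibility, pool around the clock by default. If you can visit only once a day, use about 8 hours after morning feeding as a provisional time.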